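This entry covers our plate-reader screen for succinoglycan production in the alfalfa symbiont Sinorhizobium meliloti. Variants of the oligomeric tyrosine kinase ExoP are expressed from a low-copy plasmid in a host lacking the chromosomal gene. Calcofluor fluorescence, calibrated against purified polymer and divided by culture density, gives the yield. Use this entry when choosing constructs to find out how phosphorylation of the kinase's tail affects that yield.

1. Keep every tail tyrosine in the constructs that decide the direction. A tyrosine hydroxyl can fasten one subunit to the next. Since either phosphate or phenylalanine can undo that fastening, a phenylalanine construct may give a backward answer.
2. Prepare wild-type and Walker A lysine-to-alanine plasmids, locating the lysine by alignment. Empty vector cannot replace the inactive construct, because export may require the protein itself.
3. Put both plasmids into hosts with and without the partner phosphatase. This supplies a reference, an inactive kinase, a highly phosphorylated kinase and the combination.
4. Read replicate wells. A brighter inactive kinase and a dimmer phosphatase mutant indicate inhibition, while the converse indicates stimulation. The combination should match the inactive kinase if the enzymes oppose each other.
5. Blot for ExoP and phosphotyrosine, since protein loss can also dim a well. Verify inactivation in the phosphatase-free host, where phosphorylation is easiest to detect.
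6. Add phenylalanine constructs last, accepting them as unphosphorylated mimics only if they track the inactive kinase. Remember that inactivation also affects any other kinase targets.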